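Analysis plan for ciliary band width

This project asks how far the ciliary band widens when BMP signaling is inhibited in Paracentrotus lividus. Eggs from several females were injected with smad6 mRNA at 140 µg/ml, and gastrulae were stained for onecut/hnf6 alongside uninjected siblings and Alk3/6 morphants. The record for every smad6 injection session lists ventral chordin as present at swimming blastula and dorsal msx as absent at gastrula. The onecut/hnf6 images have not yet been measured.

We will treat the Smad6 embryos as BMP-inhibited and use the Alk3/6 phenotype as the prediction. Such a prediction fails when Smad6 is plentiful enough to suppress Nodal responses, which releases ventral ectoderm as well. Here, the concentration is below the approximate 180 µg/ml limit for selectivity, and the direct Nodal target chordin persisted in every session. The standard comparison can therefore proceed with the existing material.

Images will be coded so that the scorer does not know the treatment. For each gastrula, the scorer will measure the fraction of the ectodermal circumference expressing onecut/hnf6 at a consistent animal-vegetal level. Damaged embryos and those that cannot be oriented will be excluded before decoding.

We will average measurements within each female and treatment, subtract the corresponding uninjected mean, and report the mean difference with a confidence interval, using females as replicates. Alk3/6 morphants will be analyzed identically. We expect dorsal widening with an unstained ventral territory in both groups, and will attribute that widening to reduced BMP signaling.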